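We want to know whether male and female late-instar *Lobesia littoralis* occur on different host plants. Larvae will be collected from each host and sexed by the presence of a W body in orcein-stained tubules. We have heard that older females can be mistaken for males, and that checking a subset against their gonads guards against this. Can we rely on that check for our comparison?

The W body does not always enlarge with its nucleus. In *L. botrana* it is clear in third instars but tiny or sometimes unseen in fifth instars. Relatives vary, so *L. littoralis* may or may not share this behaviour.

Let f be the true female fraction on a host, and d the probability of recognizing a female. If all negatives are called male and males are scored correctly, the expected female fraction is f × d. Any d below one creates extra males. If one host carries older larvae with lower d, it can also create an apparent host preference.

Gonads supply known females, which lets you estimate d. Sex about 20 females and 20 males that way, covering your hosts and larval sizes, then blindly score about 30 tubule nuclei each. Clean separation supports a d near one for comparable larvae, although rare misses could escape a sample this size. The check exposes poor scoring without repairing it.

Compare hosts using the stain only if separation is clean. Otherwise, try gonadal sexing throughout and analyse those assignments.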